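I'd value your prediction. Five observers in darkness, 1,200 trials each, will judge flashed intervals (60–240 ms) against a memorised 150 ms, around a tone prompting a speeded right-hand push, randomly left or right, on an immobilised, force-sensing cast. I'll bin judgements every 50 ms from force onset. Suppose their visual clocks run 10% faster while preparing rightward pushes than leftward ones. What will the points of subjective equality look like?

A faster clock accumulates more ticks per millisecond, so a shorter physical interval will match the remembered standard. If leftward trials give a point of subjective equality (PSE) of 150 ms, rightward trials should give 150/1.1, or about 136 ms.

Could the memorised standard adjust and cancel that? It may drift, but cancellation would require a separate reference for each direction. With directions randomly interleaved, both draw on the same memory, so drift moves the two PSEs together. Any general distortion from the tone is shared too.

Assuming about ten bins, you have roughly 60 trials per direction per bin for each observer, so individual points will be noisy and the group average clearer. The intervals also span several bins, which will smooth the time course.

I expect rightward PSEs to sit about 14 ms below leftward ones where the intervals fall within preparation, meaning that they look longer before rightward pushes. The gap will shrink with partial overlap and vanish before direction-specific preparation begins.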